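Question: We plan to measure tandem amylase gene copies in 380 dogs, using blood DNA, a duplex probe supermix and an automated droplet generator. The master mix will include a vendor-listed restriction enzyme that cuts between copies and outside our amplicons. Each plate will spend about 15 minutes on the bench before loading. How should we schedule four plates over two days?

Best answer: Your timetable treats handling time as reaction time. That works only if the enzyme is active enough in whatever mixture and temperature the handling provides, which its standard rating doesn't tell you.

If yours isn't, neighbouring gene copies will stay together in droplets, and you will underestimate the expansions on all four plates. I can only suspect this for your mix. In QX200 EvaGreen Supermix, however, ScaI-HF cuts at room temperature while HindIII-HF and BamHI-HF barely do, needing 37 °C.

So book a pilot first. Try 15 minutes at both temperatures, with 5.5 U of enzyme and about 140 ng of DNA per 22 µL of your mix. Compare them on a gel with uncut and conventionally digested DNA, then verify one dog's count against predigested material. If only warming works, schedule 15 minutes at 37 °C for every plate before droplet generation.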